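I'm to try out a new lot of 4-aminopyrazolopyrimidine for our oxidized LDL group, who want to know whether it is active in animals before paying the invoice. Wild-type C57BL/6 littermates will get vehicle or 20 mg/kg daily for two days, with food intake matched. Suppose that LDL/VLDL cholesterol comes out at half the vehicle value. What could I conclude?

I'd be reporting an overall level to people who study one altered form, and those can part company whenever alteration per particle shifts. With this drug, the residual LDL can be nearly twice as oxidized, leaving oxidized LDL per mL about unchanged. That may well happen in these mice.

Could it change my answer? Only if I were claiming to have depleted oxidized LDL. The question is whether the lot acts, and a block of hepatic lipoprotein secretion shows up as lower cholesterol however oxidized the remaining particles are.

A halving against matched controls would mean that the lot is active. I'll run the ordinary cholesterol assay and, given that result, approve it.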